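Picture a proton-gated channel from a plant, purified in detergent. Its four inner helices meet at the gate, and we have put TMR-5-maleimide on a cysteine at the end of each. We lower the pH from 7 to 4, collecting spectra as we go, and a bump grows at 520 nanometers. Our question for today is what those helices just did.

They may well have spread apart. That bump comes from stacked dyes, and dyes on stubby tethers may stack only once the gate loosens. We have little evidence on how common this is, so check the bump against known open and closed samples.

To follow spacing, label one subunit in twenty, then separately one in two, and compare fluorescence anisotropy. Energy hopping between neighbors scrambles polarization. If acid restores polarization in the crowded sample, while the sparse sample holds steady and all lifetimes stay the same, your helices have moved apart.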